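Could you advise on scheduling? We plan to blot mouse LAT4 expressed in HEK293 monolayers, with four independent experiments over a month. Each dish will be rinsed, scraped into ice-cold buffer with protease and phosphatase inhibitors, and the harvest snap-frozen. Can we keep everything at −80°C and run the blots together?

The thing to ask of any banked sample is whether its ingredients will go on reacting. The enzyme substrate C99, for instance, gives less reliable assays after frozen storage, probably because of aggregates.

Scraping and freezing can indeed ruin LAT4 from mouse intestine, which is why that tissue is washed and its villi detached in cold EDTA. The likely explanation, though, requires mucus and digestive proteases from the gut lumen to be worked into damaged cells.

Your kidney-derived monolayers have no gut contents or pancreatic secretions, and your cold buffer and inhibitors are the standard provision for their own enzymes. Scrape and bank them as proposed, then blot together, keeping each experiment's samples and controls on one gel.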